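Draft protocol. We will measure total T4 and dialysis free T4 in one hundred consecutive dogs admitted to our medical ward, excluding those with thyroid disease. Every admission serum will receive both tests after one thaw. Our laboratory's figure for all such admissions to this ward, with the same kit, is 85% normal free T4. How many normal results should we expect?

Comments. An overall rate can mislead when carried over to a selected subgroup. In sick euthyroid dogs with low total T4, normal free T4 ranges from 41% to 97%, with laboratories disagreeing, so that group requires a locally checked figure. Here, though, total T4 decides nothing about who is tested or counted. The forecast and the sample describe the same population, measured the same way, and the overall rate applies.

1. Run both tests on every dog as drafted.
2. Expect about 85 normal results, give or take seven from sampling alone.
3. Report the overall proportion with its exact binomial interval.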